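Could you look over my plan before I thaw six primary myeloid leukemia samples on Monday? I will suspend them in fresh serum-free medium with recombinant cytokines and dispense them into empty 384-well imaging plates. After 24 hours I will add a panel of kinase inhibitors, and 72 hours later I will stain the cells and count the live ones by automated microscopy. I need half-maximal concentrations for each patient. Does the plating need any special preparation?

Plate them in fresh medium as planned. Special preparation matters when primary leukemia cells are added to a stromal monolayer, which can detach and form uncountable clumps. In that setting, suspending the cells in stroma-conditioned medium lowers the risk. Your cells go into empty wells, so there is no layer to detach. Keep the suspension mixed while dispensing, confirm that vehicle-treated cells remain viable, and let the cells settle before imaging. Then divide each live count by the mean vehicle count for that patient and plate, and fit your curves as usual.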